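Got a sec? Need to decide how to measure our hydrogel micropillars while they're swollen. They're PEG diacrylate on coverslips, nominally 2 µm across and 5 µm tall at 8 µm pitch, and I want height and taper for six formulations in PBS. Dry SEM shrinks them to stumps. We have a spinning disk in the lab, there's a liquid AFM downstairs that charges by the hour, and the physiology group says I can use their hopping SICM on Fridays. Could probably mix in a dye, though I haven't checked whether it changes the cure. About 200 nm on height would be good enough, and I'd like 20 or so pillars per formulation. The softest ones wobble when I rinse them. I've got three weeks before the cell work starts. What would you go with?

I'd use the spinning disk, with dye in the PBS. Large fluorescent dextran stays out of the gel, so pillars appear dark, with no change to the cure and no probe to bend them.

- Swell overnight, then add 500 kDa or larger FITC-dextran at about 0.5 mg/mL.
- Use a water immersion objective and 0.1 to 0.2 µm steps. Oil distorts heights and needs an axial correction.
- Take edges at half intensity, measuring height from the surrounding floor and width at several levels. Fitted edges should reach about 200 nm, and a few fields will give 20 pillars.

Try the softest formulation first. If contrast is poor, coat the surface with small fluorescent beads. Spend one Friday checking the stiffest pillars' heights by SICM, which won't give reliable taper, and skip the AFM.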